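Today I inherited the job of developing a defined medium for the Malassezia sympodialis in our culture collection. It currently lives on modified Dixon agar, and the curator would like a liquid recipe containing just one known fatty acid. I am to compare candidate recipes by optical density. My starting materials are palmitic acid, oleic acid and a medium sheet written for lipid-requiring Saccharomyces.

I need to settle the detergent before comparing acids. Brij-58 suits Saccharomyces mutants, yet starved M. furfur and M. pachydermatis will not grow in it even with 1 mM palmitate or oleate. Both grow well on those acids in 1% Tergitol NP-40. That knowledge rests on one strain apiece and may not extend to my species. I will deplete the cells of lipid, since carry-over can imitate growth, and confirm that they revive in Dixon medium. Then I will test each detergent with and without palmitate, keeping one that gives growth only when the acid is present.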